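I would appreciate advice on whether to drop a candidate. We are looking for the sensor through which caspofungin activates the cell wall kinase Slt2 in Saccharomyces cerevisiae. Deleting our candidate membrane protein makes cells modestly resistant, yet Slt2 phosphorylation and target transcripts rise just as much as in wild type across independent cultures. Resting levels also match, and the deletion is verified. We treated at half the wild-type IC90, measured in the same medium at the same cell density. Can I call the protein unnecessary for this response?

Data like these arise when a drug's signal reaches the kinase without the deleted protein. Sometimes that happens only because the dose is tens or hundreds of times the growth-inhibiting concentration, so excess drug bypasses a sensor that is needed at lower doses. It also happens when the protein simply is not required. You treated at half the IC90, measured under matching conditions, so there is no large excess to blame. Your straightforward reading is appropriate, and you can finish with the data you have.

1. Quantify phosphorylated Slt2 relative to total Slt2, using exposures within the detector's linear range. Express the target transcripts relative to your reference genes.
2. Calculate induction over the matching vehicle control for each independent culture. Show the resting values too, so readers can see that the two strains start from the same level.
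3. Divide mutant induction by wild-type induction and put a confidence interval on the ratio. A ratio near one with a narrow interval supports an intact response more convincingly than a nonsignificant test does.
4. Describe the resistance as its own finding. Growth over many hours and acute signaling are separable, so a protein can affect drug sensitivity without being needed to activate this kinase.
5. Write that the candidate is not required for caspofungin-induced Slt2 activation at this dose and exposure time, and specify the medium and growth phase. Keep to the words "not required", since a single deletion cannot exclude overlapping functions with another sensor.
6. Move on to your other candidates under the same conditions. If one gives a flat response, use another cell wall stress to check that its pathway can still be activated.

The present mutant needs no such check, because its response to caspofungin already shows that the pathway is functional.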